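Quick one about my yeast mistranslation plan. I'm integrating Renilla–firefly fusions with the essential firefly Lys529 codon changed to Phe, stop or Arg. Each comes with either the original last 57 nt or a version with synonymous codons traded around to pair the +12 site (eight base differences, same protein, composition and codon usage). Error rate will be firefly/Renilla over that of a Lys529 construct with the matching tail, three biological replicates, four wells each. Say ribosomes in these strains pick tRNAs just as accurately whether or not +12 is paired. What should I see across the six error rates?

I first wonder whether the eight synonymous changes could shift the readout without any help from pairing. They could alter mRNA stability, protein yield or perhaps firefly folding. But Renilla and firefly are one polypeptide, so changes in abundance divide out, and a general effect of the tail on firefly activity also appears in its matching Lys529 control. To survive both normalisations, an effect would have to act differently on the mutant and its control. With the same protein sequence and codon usage, I expect little of that.

The stop construct is the likeliest exception, since readthrough depends on the bases just after the stop, particularly the first six or so. However, in full-length, 550-residue firefly luciferase, the last 57 nt begin about three codons beyond position 529, leaving that context intact. Any difference in nonsense-mediated decay would affect both luciferase signals together.

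Then I ask whether the three codons should agree with one another, and I see no reason they should. An Arg codon such as AGA or AGG is one base from a lysine codon, whereas Phe codons differ at all three positions. The stop reports readthrough that yields active enzyme. Residual activity of the substituted proteins can also set a floor, especially for Phe, but that floor should be the same with either tail.

So I expect three matching pairs: Phe paired equal to Phe unpaired, stop equal to stop, and Arg equal to Arg, with each paired-to-unpaired ratio near 1 within experimental scatter. All six values should be far below the Lys529 level, and the three pairs may differ considerably, with Arg probably above Phe if you used AGA or AGG.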